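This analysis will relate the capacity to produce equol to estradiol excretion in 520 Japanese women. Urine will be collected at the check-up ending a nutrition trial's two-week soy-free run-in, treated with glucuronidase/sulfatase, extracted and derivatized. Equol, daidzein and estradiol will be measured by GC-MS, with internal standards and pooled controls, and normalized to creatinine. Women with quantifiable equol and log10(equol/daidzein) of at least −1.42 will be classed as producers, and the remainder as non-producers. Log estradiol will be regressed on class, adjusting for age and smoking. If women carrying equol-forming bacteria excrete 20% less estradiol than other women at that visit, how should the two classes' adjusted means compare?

I need the classes to differ in their gut bacteria, but urinary equol also depends on those bacteria having daidzein to convert. Both compounds clear within a few days, so after two soy-free weeks, most carriers will excrete little or no equol, just like non-carriers.

Could the ratio cancel out the low intake? It compensates reasonably when there is enough substrate, but here it divides one trace value by another, and anyone with unquantifiable equol automatically becomes a non-producer. Hidden soy might reveal some carriers, although classification would then partly track dietary compliance. Meanwhile, a little preformed equol from dairy foods could push a non-carrier with almost no daidzein over the cutoff, a ratio of only 0.038. Internal standards and pooled controls would reveal neither error.

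How much would this matter? If roughly half the women are carriers and nearly all are missed, the non-producer class has a geometric mean about 10% below that of true non-carriers. Even a small, perfectly pure producer class would then sit only about 11% lower than that mixed class. False producers would shrink the gap further, and adjusting for age and smoking cannot restore it.

I therefore expect few classified producers and adjusted means much closer than the true 20% difference (−0.22 in natural log units), possibly indistinguishable. That would not count against the biological association. I would keep this visit's urine for estradiol, but assign producer status from a separate sample collected after a standardized soy or daidzein challenge of about three days.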